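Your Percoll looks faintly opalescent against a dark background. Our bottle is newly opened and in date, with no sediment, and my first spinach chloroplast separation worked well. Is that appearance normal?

Yes, that's normal. Percoll is a suspension of tiny coated silica particles that scatter light, so it looks faintly opalescent, especially against a dark background. With a fresh bottle and a good chloroplast separation, you can carry on as you are.

Dispense it aseptically and refrigerate it once opened, as it contains no preservative. Replace it only if it develops clumps, gels or becomes distinctly cloudier.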